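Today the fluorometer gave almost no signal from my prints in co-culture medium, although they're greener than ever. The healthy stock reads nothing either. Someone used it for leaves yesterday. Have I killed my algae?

Almost certainly not. Your healthy stock reads nothing either, and the prints are getting greener, so the fluorometer is probably still set up for leaves. Leaves fluoresce strongly, and settings that suit them can leave algae barely registering.

Work through these in order, using the stock as your test sample:

1. Check the gain and measuring light intensity, which were probably turned down. Photograph the current settings, then reload yours or copy them from an old data file. Otherwise, raise the gain until the baseline is within the manual's recommended range, leaving room for a roughly fourfold rise during the saturating pulse. Keep the measuring light weak enough not to drive photosynthesis, and confirm it's switched on.
2. Redo the zero. An offset stored with a leaf in place could subtract your whole signal. Blank on plain medium for the stock and an algae-free gel in co-culture medium for the prints, repeating this after any gain change.
3. Inspect the optics. Remove any leaf clip or spacer, reseat the fibre at both ends, clean the tip and restore your usual working distance. Check that the correct head or channel is selected.

The quickest way to separate sensitivity from a fault is to measure a green leaf. If it reads normally, the instrument works and you need to adjust the settings or positioning. A spun-down pellet of stock makes a good strong sample to start from. If the leaf also reads nothing, suspect the connections, fibre or light source, then restart the instrument and ask yesterday's user what they changed.

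Once the signal is back, dark-adapt the samples for 15 to 20 minutes. If you're measuring Fv/Fm, healthy green algae usually give about 0.6 to 0.75. Only worry about the prints if they stay low once the stock reads normally.

Meanwhile, carry on culturing as usual and disregard today's readings. If you need proof of life today, a rise in dissolved oxygen under light will provide it.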